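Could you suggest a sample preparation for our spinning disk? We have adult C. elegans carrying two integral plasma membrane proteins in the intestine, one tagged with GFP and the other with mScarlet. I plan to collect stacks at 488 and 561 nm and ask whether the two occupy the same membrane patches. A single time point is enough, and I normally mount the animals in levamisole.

Heat-fix them first. Gut granules fluoresce in both of your channels, so live stacks can show overlap that has nothing to do with your proteins. A brief exposure to 95°C water removes nearly all of that glow, and tags anchored in membranes usually stay bright and in place.

Rinse the adults in S medium, leaving out levamisole because it can distort nuclei during fixation. Remove most of the liquid, add about 1 ml of the hot water, then cool promptly and return them to S medium. Try times from a few seconds to a minute and keep the shortest that works.

Support for this is limited and qualitative, so image live and fixed animals on one day with unchanged settings. Untagged worms will show how much glow remains. In tagged worms, compare each protein's brightness and patchiness in areas free of granules.

Keep any soluble, peripheral membrane, nuclear interior or mitochondrial marker for live work. Also confirm apical patches in living animals, because heating turns the flattened lumen into a round tube.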